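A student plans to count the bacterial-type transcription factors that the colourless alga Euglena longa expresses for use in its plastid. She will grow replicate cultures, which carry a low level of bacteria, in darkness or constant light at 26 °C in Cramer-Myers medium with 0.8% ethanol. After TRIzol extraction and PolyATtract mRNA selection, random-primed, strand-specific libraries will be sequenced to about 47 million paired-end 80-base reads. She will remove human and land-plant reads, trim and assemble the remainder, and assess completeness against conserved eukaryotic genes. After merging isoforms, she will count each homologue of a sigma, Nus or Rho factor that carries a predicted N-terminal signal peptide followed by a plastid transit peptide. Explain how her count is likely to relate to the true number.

Let's put the ways of overcounting on one side of the board and the ways of undercounting on the other. Bacteria carry sigma, Nus and Rho genes, and removing human and plant reads won't remove theirs. Nor will comparing light with dark cancel them, since both cultures contain bacteria. Could a bacterial Rho therefore enter our count?

We start with few bacteria, and poly(A) selection depletes their RNA further. Some may still assemble, but to be counted it must encode a signal peptide followed by a transit peptide. Bacterial Rho, Nus and sigma factors are cytoplasmic proteins without such leaders. We would need an unusual extension that fools both predictions, or an in-frame chimera with an algal presequence. Even one false entry would matter in a small count, but either route is unlikely.

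On the other side, we are judging completeness against conserved eukaryotic genes, which are often better expressed than plastid regulators and can be recognised without their extreme N-termini. Our targets need intact 5′ ends, and poly(A) selection favours 3′ ends when RNA is broken. A good completeness score could therefore flatter our recovery, and an atypical leader could also escape prediction. Still, random priming, 47 million reads and two growth conditions should recover most expressed factors from intact RNA. The signal-plus-transit rule also matches how euglenid proteins normally enter their three-membrane plastid, so we expect at most an occasional loss.

Her count should therefore be close to the true number of expressed, plastid-targeted members of these families, and any error is more likely to be a small shortfall than bacterial inflation. A Rho homologue with the full presequence can reasonably be counted as algal and predicted to enter the plastid. Finding the euglenid spliced leader at its 5′ end would confirm both origin and completeness, while any truncated homologues should be listed separately as unresolved.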